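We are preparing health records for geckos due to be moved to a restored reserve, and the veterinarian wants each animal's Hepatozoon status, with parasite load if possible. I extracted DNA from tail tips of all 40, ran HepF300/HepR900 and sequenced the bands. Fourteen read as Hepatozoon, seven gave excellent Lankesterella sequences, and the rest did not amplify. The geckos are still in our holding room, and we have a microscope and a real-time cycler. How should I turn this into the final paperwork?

Begin by listing those seven geckos as Lankesterella present and Hepatozoon undetermined. Your primers favor eimeriorinids such as Lankesterella in mixed infections, so even an excellent sequence can conceal Hepatozoon.

1. Draw blood and make smears from all 40. Tail tips can miss roughly a third of the infections detectable in blood. Either salt or kit extraction will do.

2. Test the seven with hemogregarine-specific HEMO primers or melt-curve qPCR. Write "not detected" only after that independent test is negative. Seeing gamonts establishes hemogregarine infection, whereas seeing none settles nothing.

3. Extend qPCR to the whole group if you can. Light infections among the nineteen without bands could account for more missed cases than masking does.

4. Bring the extracts to one concentration, such as 10 ng/µl, and include plasmid standards from 5 to 500,000 copies. Place the cutoff where replicates start to disagree by more than one cycle.

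5. Calibrate melting temperatures with your own controls. A mixed infection may add a peak a degree or two above the Hepatozoon peak, which you should confirm by sequencing. Give no load estimate for mixed samples, because both products fluoresce.

6. Tabulate every method for each parasite and accept any verified positive. For the group summary, give a range from positives divided by total to positives plus unresolved divided by total. At present, detected prevalence runs from 14/40 to 21/40, before allowing for infections missed in the tail tips.

Tell the veterinarian that a Hepatozoon-only result does not rule out Lankesterella, since every method misses some eimeriorinids and the qPCR may favor Hepatozoon. The evidence for masking is also thin, and its strength is unknown. If co-infection would change a release decision, run known mixtures of the two templates through your assays first.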